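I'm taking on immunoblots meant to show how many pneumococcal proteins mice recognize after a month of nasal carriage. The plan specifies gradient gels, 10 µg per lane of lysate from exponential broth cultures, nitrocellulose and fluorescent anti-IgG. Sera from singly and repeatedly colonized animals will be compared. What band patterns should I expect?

The lanes will contain bacteria raised quite differently from those the mice will meet. An organism's protein inventory follows its living conditions, and a survey of antibodies can only list those whose targets are on offer. If proteins typical of nasal biofilms are scarce in my broth cells, I'll see sparse, similar patterns. I might then call the response narrow and unchanged by repeated carriage.

In ELISA, carriage sera react more strongly with biofilm lysate than with mid-log lysate, probably for that reason, provided the strain builds good biofilms. For blots I can only suspect it, especially as denaturation destroys some epitopes.

To find out, I'll confirm biofilm formation with crystal violet, collect washed 24-hour dish growth, and lyse it just like cells at OD 0.3–0.5. I'll load 10 µg of each side by side, verify loading by total protein stain, and probe with every serum, including naive controls. If I'm right, biofilm lanes should show stronger or additional bands. I'll read both lanes before calling the groups alike.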